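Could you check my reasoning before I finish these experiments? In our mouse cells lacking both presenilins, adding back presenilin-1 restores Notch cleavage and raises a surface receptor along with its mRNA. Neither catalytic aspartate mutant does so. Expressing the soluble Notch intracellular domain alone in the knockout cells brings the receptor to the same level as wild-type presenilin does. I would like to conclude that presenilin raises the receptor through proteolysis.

Your reading is sound, and the aspartate mutants are suitable controls here. They become misleading when a protease uses those residues to hold and protect an uncleaved partner, because the mutations then remove protection together with catalysis. That mechanism requires the protease to be physically present. Your soluble Notch domain is a cleavage product, and it gives the full increase in cells with no presenilin at all. The receptor therefore needs no shelter from presenilin to reach that level.

Finish the work in the ordinary way:

1. Run vector, wild type, both mutants and the Notch domain together in independent replicates.
2. Confirm that the mutants are expressed and join the gamma-secretase complex comparably to wild type.
3. Measure cleaved Notch, receptor mRNA and normalized receptor protein in matched samples.
4. Report each change from vector with its confidence interval.

If the pattern holds, conclude that presenilin raises the receptor through proteolysis, with released Notch sufficient to account for the effect. Describe this as increased expression, since the transcript rises too.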